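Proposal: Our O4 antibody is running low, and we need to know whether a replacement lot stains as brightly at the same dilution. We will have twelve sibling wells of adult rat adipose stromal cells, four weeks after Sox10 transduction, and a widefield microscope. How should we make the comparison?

Review: This takes an identity marker outside its home tissue, where unexpected cells may share it. A mouse gene-deletion tool meant for kidney can similarly act in the spine, possibly causing defects blamed on the kidney. Here, Sox10 alone induces O4 in unconverted cells, which is why ranking cocktails requires myelin-associated glycoprotein and morphology, from three to four weeks onward.

That harm depends on inferring cell identity, however, and you are only comparing antibodies. Both lots will meet the same antigen on the same population, converted or not.

An ordinary side-by-side test will do. Stain five unpermeabilized wells with each lot, leaving two without primary antibody. Keep the dilution and exposure identical, subtract background, and compare mean intensity per cell.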